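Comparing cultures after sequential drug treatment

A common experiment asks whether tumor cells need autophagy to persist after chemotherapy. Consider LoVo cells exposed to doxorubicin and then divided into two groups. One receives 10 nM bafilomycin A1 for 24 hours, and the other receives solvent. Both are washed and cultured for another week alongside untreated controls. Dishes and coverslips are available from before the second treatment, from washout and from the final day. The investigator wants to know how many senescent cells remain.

The customary SA-β-gal count is unsuitable here, because bafilomycin can leave this lysosomal activity nearly undetectable a week after washout in cells that retain other senescent features. Any definition requiring the stain can therefore show false clearance.

Measure DNA content, size and arrest instead. At each time, count the cells, fix them in 70% ethanol, and stain with propidium iodide and RNase. Acquire at least 10,000 events, retaining giant singlets and locating 2C from untreated cells. The polyploid fraction is the number above 4C divided by all intact singlets. Also report this fraction multiplied by the dish count, since delayed diploid regrowth changes proportions.

On coverslips, score enlarged, p21-positive cells that incorporate no EdU over 24 hours, using untreated 95th percentiles as size and p21 thresholds. Support the result with IL-8 and VEGF secretion per cell and a death assay.

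The approach rests largely on one cell line, so verify its agreement with SA-β-gal in the solvent group. Rely on imaging where polyploidy is rare, and monitor regrowth before describing arrest as permanent.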